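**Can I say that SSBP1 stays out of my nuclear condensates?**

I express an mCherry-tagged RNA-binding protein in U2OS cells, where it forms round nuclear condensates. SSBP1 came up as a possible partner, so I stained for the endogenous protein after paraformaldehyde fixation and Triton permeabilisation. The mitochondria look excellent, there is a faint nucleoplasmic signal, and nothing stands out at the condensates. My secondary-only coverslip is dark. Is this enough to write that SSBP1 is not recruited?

**Best answer**

Not yet. An antibody can stain its target in mitochondria, nucleoplasm and even cytoplasmic clumps while missing it in nuclear puncta. You need to try yours on condensates known to contain SSBP1.

1. Fuse GFP to SSBP1, keeping the antibody's epitopes but deleting the mitochondrial targeting sequence. Otherwise, the fusion may go to mitochondria and test nothing in the nucleus.
2. Express it alone and with your mCherry protein. Prepare these coverslips alongside your experimental samples and usual controls.
3. Stain them with the same SSBP1 antibody and protocol, using a far-red secondary throughout.
4. Locate puncta by GFP, and use mCherry to confirm which are your condensates. For GFP and far-red separately, calculate enrichment = (punctum − background) / (nearby nucleoplasm − background).
5. Confirm that the antibody detects diffuse or cytoplasmic fusion in those cells, which shows that it recognises the construct. Include dim cells, and set separate exposures for endogenous staining, which may be far weaker.

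If far-red follows GFP within the condensates, your original images support "no detectable enrichment". If only GFP is enriched, the assay is blind there and recruitment is undetermined. Try another fixation, permeabilisation or antibody and repeat the control, or tag the endogenous gene, although none of these is a proven cure. If the fusion never enters your condensates, the antibody remains unvalidated there.

Anti-mCherry staining is no substitute. It shows that an antibody can get in, but it could succeed while the SSBP1 epitopes remain masked.

Also, finding an overexpressed, shortened fusion in condensates proves neither that native SSBP1 goes there nor that it binds your protein.

The evidence for this failure is qualitative and rests on one antibody, against p32, in one chicken cell line. Its cause and frequency are unknown, so let these coverslips tell you whether it affects yours.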